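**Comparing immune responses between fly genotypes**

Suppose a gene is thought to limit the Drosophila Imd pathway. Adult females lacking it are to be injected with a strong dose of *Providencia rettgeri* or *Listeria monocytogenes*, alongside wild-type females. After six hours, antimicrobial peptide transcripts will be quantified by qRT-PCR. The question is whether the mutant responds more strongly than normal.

The customary readout is Diptericin, which under these conditions can make a real regulator look irrelevant. Losing Pirk or Pickle leaves *DiptA* and *DiptB* at infected wild-type levels, possibly because they are already fully induced. The same losses raise *Attacin D* (*AttD*), so make *AttD* the primary readout.

Not every antimicrobial transcript is a safe substitute. Pickle represses only transcription driven by Relish alone, so input from Toll hides its loss. *AttD* depends solely on Imd in both infections, whereas *Defensin* also depends on Toll after *P. rettgeri*.

Results differ between laboratories, so check the readout with a known derepressed line, such as a *pirk* mutant. Collect infected and unchallenged flies of every genotype, measure *AttD* and both Diptericins in the same cDNA, and express each relative to infected wild type.

If no transcript reveals the known line, change the time, dose or transcript. If *AttD* reveals it, score the candidate on *AttD* without requiring Diptericins to agree, and confirm any increase by rescue or over a deficiency.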